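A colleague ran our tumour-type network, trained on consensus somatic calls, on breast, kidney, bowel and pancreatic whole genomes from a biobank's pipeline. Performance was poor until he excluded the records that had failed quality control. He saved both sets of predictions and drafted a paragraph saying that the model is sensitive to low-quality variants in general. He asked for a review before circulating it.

Filtering was right and should remain standard, but the explanation is untested. He removed every kind of failed call together, so he cannot tell which mattered. One context-specific artefact can account for something like four-fifths of such a gap, probably because it shifts all samples consistently while scattered mistakes leave their patterns readable. That figure has limited support, and he needs his own.

He should tabulate the 96 trinucleotide classes in failed, passing and training calls for each cancer. A class in excess in all four cancers is a strong suspect, particularly if its calls sit in single-base runs.

Next he should take out only that class's flagged calls and rerun the same network, averaging runs if it subsamples. Dividing the accuracy regained by the accuracy regained through complete filtering gives its share. Other suspects get the same treatment.

The strongest should then be checked in held-out tumours against deleting an equal number of other failed calls. If none stands out, he can remove classes cumulatively and see whether his paragraph holds.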